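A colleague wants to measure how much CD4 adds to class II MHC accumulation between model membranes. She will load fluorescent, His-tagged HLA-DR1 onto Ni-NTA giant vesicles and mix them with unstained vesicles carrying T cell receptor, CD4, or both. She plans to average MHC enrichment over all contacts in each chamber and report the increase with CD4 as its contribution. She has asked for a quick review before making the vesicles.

The chamber average could include contacts between two MHC vesicles. Refolded, labeled class I MHC on Ni-NTA vesicles accumulates at such contacts without any receptor. Whether her class II preparation does so is something she needs to measure. If it does, she could credit CD4 with enrichment made by MHC alone, or lose a small real effect as the proportions of different pairings shift between chambers.

She should first image HLA-DR1 vesicles by themselves at the planned density, with a lipid dye. CD58 alone supplies a negative control, and CD2 vesicles mixed with CD58 vesicles supply a positive one. Each contact's intensity is divided by the sum of its two free-membrane intensities, making overlap equal to 1. Exceeding both CD58 alone and the lipid dye indicates self-binding.

She should also stain all partner vesicles distinctly. A clean ligand-only result lets her proceed. With self-binding, she should score only MHC-partner contacts and add receptor-free partners. If receptor-bearing contacts clearly exceed that baseline, she should use the batch and calculate CD4's contribution from those contacts.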